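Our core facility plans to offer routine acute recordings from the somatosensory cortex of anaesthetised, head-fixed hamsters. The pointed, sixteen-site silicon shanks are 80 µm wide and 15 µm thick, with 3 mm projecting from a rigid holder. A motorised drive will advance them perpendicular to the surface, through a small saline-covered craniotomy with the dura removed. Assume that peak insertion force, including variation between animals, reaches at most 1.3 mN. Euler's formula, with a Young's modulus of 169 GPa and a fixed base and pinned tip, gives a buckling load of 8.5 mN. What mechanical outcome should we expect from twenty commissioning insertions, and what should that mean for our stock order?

The shank bends most easily through its thickness, for which the second moment of area is 80 × 15³/12, or 22,500 µm⁴. With the stated modulus and a 3 mm length, the fixed and pinned load is indeed 8.5 mN, about 6.5 times the maximum insertion force. Direct compression is only about 1 MPa along the shank, far below silicon's fracture strength.

The assumption needing scrutiny is the pinned tip, because cortex is softer than an ideal support. A tip completely free to move sideways would buckle at about 1.04 mN, below the 1.3 mN peak. That case, however, requires the tip to slide or drag the tissue with almost no resistance. A pointed shank advancing perpendicularly seats itself in a dimple in the pia as the load builds, and there is no dura on which to skate.

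The restraint required is also small. Treating the tip as held by a lateral spring, about 0.1 N/m raises the buckling load to 1.3 mN. A tissue modulus of several kilopascals acting over a contact of roughly 100 µm gives several tenths of a newton per metre, before counting the tensioned pia. This is only an order-of-magnitude estimate, and the true margin may be well short of 6.5, but it places buckling above a force that already includes variation between animals. After penetration, the unsupported length shortens and the tissue braces the shank further.

Sideways loading is limited by the rigid holder, motorised advance, anaesthesia and head fixation, while saline keeps the surface from drying and toughening. A shank this thin readily flexes with small brain pulsations.

All twenty insertions should therefore be expected to penetrate with the shank intact, with little risk of buckling or fracture. Commissioning can proceed with a normal stock order, including only the usual spares for handling accidents and wear.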